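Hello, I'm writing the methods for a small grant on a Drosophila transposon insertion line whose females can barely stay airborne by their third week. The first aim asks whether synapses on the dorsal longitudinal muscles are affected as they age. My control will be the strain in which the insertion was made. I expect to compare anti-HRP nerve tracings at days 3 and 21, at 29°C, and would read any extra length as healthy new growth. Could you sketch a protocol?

A tracing is built from antibody bound to neuronal membrane, so a branch adds length even when its boutons, or terminal swellings, lack detectable synaptic proteins. Several flight-impaired mutants show steady or increasing length in aging females together with a falling fraction of marker-positive boutons. The reason for the growth is an open question, so don't equate it with health. Since some lines shorten instead, propose this pilot.

1. Flight-test and dissect at least four females per strain and age.
2. Incubate with anti-HRP and anti-Synapsin (3C11, 1:25) for 48 hours at 4°C.
3. From the surface of anterior fiber D, collect 30 confocal slices 1.0 µm apart at 63× and 2.5× zoom, never altering settings.
4. Have a blinded scorer trace nerves and locate boutons from anti-HRP only, then record the percentage containing Synapsin in each fly.
5. Set the insertion line's changes against the parent strain's.

If both measures drop more than in the parent, you can use length. If Synapsin alone does, build the aim around markers and include postsynaptic dPak, with its antibody at 1:2,000.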